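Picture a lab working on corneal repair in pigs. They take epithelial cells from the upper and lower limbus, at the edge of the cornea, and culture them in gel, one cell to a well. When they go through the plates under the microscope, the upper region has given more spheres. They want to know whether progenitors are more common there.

Replate every well into its own colony dish, especially the ones you would have thrown away as empty. Why? Because a handful of cells hidden in gel can still include colony formers. If the lower limbus tends to make such tiny clones, counting spheres shortchanges it.

Now ask two questions. What fraction of the original wells gave colonies? That is frequency. How many colonies did each positive well give? That is output. Keep them apart, because regions can match on one and differ on the other. How much is hidden in pig cultures? Your dishes will have to tell you.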